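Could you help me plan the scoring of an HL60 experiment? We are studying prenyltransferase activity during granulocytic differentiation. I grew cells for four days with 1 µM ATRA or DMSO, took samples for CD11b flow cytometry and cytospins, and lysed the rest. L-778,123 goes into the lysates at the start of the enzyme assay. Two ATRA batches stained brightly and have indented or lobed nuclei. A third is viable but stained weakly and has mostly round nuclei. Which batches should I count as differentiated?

A surface CD11b signal requires both production of the protein and its delivery to the membrane, and delivery depends on prenylated proteins. When HL60 cells grow continuously in L-778,123, they can stain weakly and keep round nuclei even as their granulocytic genes switch on. Such cultures need to be judged by mRNA, with confirmation from a 24-hour exposure followed by washout.

Your inhibitor is added after lysis, however. The cells you stained never encountered it, so it cannot have affected either observation. Score them in the ordinary way.

1. Gate on live single cells, and set the CD11b threshold with your staining control.
2. Compare the positive fraction and median fluorescence of each batch with its DMSO partner.
3. Count nuclear forms on coded cytospins.
4. Accept the two batches that show clear increases, and record the third as poorly differentiated.

Replace that third batch, checking the ATRA stock, seeding density and passage number as you do. You need no additional transcript measurements to make this decision.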